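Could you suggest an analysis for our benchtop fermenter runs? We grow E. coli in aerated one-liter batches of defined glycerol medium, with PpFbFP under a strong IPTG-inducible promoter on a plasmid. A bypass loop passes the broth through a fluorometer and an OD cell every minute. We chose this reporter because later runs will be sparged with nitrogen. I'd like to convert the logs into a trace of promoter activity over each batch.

A direct conversion could show your promoter shutting down when it is still fully active. Strong PpFbFP expression in glycerol minimal medium can give falling fluorescence/OD whichever instrument reads it. Degradation is partly responsible, and new protein may also stay dark for lack of flavin, although that has not been established. I would proceed as follows.

1. Replace PpFbFP with iLOV, and make a YFP benchmark in the same host and vector with the same promoter. This matters more than any processing of the logs.
2. Run both in your glycerol medium with ample oxygen, which YFP requires. Cover several IPTG levels between 0.01 and 10 mM, and include a nonexpressing batch.
3. Set the flavin channel to 450 nm excitation and 495 nm emission, and stay within the OD cell's linear range. Compute c = fluorescence/OD minus the nonexpressing ratio. Background is significant for a reporter as faint as iLOV.
4. Fit μ over each batch's linear ln(OD) region and compare rates for burden. PpFbFP can make doubling take roughly half again as long in glycerol.
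5. Fit s, the slope of ln(c) against time, in that region. Net fluorescence production per biomass equals c(μ + s). At steady state s is about zero, with no net production it is about −μ, and below that, signal is being lost beyond dilution.
6. Accept a trend as promoter behavior only when YFP reproduces it. Otherwise, draw three exponential-phase samples for Western blots, loading equal biomass. Declining protein points to degradation or lower synthesis, while unchanged protein with declining signal points to poor flavin loading. Move to a reporter or conditions that give matching profiles.

The supporting evidence is limited to one strain and roughly one doubling, without long pre-induction, so check agreement across your whole intended window. For the nitrogen runs, validate iLOV against mRNA, since fluorescing without oxygen does not guarantee accurate reporting.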